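To learn where small clots lodge, researchers inject fluorescent fibrin into the artery feeding a rat's brain and search tissue sections. The clots arrive and block vessels, but can disappear within a day by an unknown route. An empty section at 24 h therefore looks just like failed delivery.

The general difficulty is that a late count shows only what remains, which may be a poor guide to what arrived.

**Exercise.**

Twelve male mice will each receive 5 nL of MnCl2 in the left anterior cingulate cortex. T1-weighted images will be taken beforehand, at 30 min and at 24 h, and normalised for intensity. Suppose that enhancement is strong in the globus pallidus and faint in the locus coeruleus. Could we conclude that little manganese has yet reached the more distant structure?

**Solution.** The inference treats one late image as a record of everything delivered. Wherever removal runs alongside delivery, the earliest arrivals have had longest to disappear. The manganese is our dose of clots and the locus coeruleus our nearly empty section, so we risk mistaking departure for delay. Unlike the clots, however, manganese is still accumulating elsewhere, so simply moving the scan earlier would understate other targets.

We could not draw that conclusion. Distance is a poor guide to when enhancement is greatest. The locus coeruleus brightens by 6 h and dims by 24 h, probably because the injection site empties. The nearer globus pallidus and substantia nigra continue gaining, possibly through synaptic relays. Scan at both times, calculate enhancement as 100 × (S(t)/S(30 min) − 1), where S is mean regional intensity, and compare within animals.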